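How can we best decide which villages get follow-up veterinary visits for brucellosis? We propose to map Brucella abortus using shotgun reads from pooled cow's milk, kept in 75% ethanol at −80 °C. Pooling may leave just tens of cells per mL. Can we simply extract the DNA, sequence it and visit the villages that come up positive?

Your map could miss infected villages, because cattle DNA can crowd scarce Brucella out of a total extract. Remove host DNA first. Even after ethanol storage, a few tens of cells per mL remain detectable this way.

Under containment until inactivation, centrifuge 1 mL of milk equivalent at 16,000 × g, resuspend in 200 µL of PBS, and run HostZERO, bead beating for 3 minutes at 50 Hz in a precooled mill. Sequence negative milk and blanks, since experience shows kit DNA can fake Pseudomonadaceae enrichment. Then prioritize villages whose Brucella reads clearly exceed those controls.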